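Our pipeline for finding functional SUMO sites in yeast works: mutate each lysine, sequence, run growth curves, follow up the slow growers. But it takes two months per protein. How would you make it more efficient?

I'd stop scanning lysines individually and first ask whether sumoylation of each protein matters at all. Neighboring lysines often substitute for one another, so single mutants miss real sites, while slow growth can reflect folding or another modification.

1. Shortlist sites in a day. Combine published SUMO proteomics with consensus and inverted motifs, conservation and AlphaFold models, favoring exposed or disordered regions. Aim for three to six lysines per protein.

2. Confirm modification in a week. Use His-tagged Smt3, a nickel pulldown in 6 M guanidine and a blot for your target, with an untagged Smt3 control. Include a relevant stress before dropping a negative protein.

3. Mutate all the candidates together. Order one synthetic fragment carrying every shortlisted lysine-to-arginine change and install it at the native locus with Cas9, making sure it destroys the guide target. Sequence two independent clones and repeat the pulldown. For essential genes, a plasmid shuffle is safer.

4. Phenotype in parallel. Run 96-well growth curves or spot assays at 30 and 37 degrees, and with about 0.02% MMS or 100 mM hydroxyurea, since many SUMO phenotypes appear only under stress. Check protein abundance alongside.

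5. Dissect only the hits. Restore lysines singly or in clusters, and look for modification and growth returning together. Mutating the consensus acidic residue while keeping the lysine helps separate SUMO from ubiquitin or acetylation. Rescue by a SUMO fusion adds support, although failure means little.

If the combined mutant is still modified, map the remaining sites by mass spectrometry, or fuse on the Ulp1 catalytic domain, with an inactive fusion as the control. That can also strip nearby partners, which helps when a complex is modified redundantly. If you need every lysine tested, use a pooled library with amplicon sequencing.

Batch six to twelve proteins and order fragments during the pulldowns. I'd expect a first decision on the whole batch in four to six weeks.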